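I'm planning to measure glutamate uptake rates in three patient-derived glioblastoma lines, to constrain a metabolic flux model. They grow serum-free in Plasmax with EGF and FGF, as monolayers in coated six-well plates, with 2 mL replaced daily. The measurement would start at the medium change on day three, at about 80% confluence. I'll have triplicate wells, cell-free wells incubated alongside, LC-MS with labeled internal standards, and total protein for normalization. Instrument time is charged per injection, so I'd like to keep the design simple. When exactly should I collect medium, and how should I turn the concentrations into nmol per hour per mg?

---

Would one collection at 24 hours do? It matches your feeding schedule, but it needs uptake to stay roughly steady all day.

Could the medium itself mislead me? Evaporation, glutamine breakdown and binding to the coating could shift the readings. Matching cell-free wells should cover those. Cystine in the medium also drives glutamate export through xCT. That makes your result a net exchange rate, which suits a flux model.

How much glutamate does Plasmax supply? It has roughly 100 µM, so each well holds only about 200 nmol. Could the cells exhaust that? Serum-free growth with EGF and FGF favors a stem-like state, and such cells can retain astrocytic glutamate transporters. Suppose a well has 0.3 mg of protein and takes up 100 nmol per hour per mg. Those are illustrative numbers, but half the supply would vanish in just over three hours.

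What would a 24-hour sample show then? It would show the amount supplied, divided by a day. All three lines could look alike, with tight replicates and rates far too low. Labs disagree on whether such cells drain glutamate within hours, and I cannot tell whether your lines are that fast, but the risk is real enough to set the timing.

I would therefore take 20 µL from each well just after the change, then at 1, 3 and 6 hours. Sample the blanks alongside, freeze everything and harvest protein at 6 hours. To save injections, first run one well's series per line. Choose the latest time with a clear change but no more than about 30% depletion. Run only that time and zero for the remaining wells and blanks.

For the rate, subtract the cell-free concentration drop from the drop with cells. Multiply that difference in µM by the volume in mL to get nmol, then divide by hours and mg of protein. Enter it as initial net uptake after feeding, since the daily average may be much lower.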